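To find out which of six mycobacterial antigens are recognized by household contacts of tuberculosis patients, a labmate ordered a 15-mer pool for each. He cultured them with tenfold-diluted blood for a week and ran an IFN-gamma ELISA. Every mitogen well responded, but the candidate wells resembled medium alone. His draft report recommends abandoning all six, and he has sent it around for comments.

Abandoning these candidates could throw away well-recognized antigens. Short peptides probably break down in whole blood too quickly to sustain a seven-day response, and a healthy mitogen signal would not expose that.

He should repeat the screen with low-endotoxin recombinant proteins at 5 µg/mL, reserving his pools for overnight tests or isolated mononuclear cells.

Support for this advice is thin and reports conflict. He should first compare a known antigen's peptides and protein, overnight and at day seven, in sensitized and unexposed donors. Overnight-only peptide responses would implicate the format.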